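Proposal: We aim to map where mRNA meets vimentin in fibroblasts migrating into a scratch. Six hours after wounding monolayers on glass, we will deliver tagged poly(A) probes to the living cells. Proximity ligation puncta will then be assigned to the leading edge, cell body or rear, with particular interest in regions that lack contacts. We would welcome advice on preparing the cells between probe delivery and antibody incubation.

Review: The proposal will give meaning to empty regions, and the step left open helps to determine how much gets detected. Where a signal needs two labels to react, a blank can mean either that the partners were apart or that the reaction failed. Good images of the separate partners can't distinguish these.

The tempting choice is paraformaldehyde, as in conventional RNA hybridization. At 1%, in saline or cytoskeletal buffer, it gives less mRNA–vimentin signal than methanol, with no obvious change in vimentin staining. Interference by crosslinks is a plausible but unproven explanation. A thin leading edge with few contacts to begin with could then be mapped as having none.

Because the probes bind in life, the applicants should select the fixative for vimentin. I recommend 15 minutes of recovery in growth medium, methanol for 10 minutes, and acetone for 2 minutes, using the solvents undiluted at −20 °C by convention. This brings no detectable penalty in probe signal. Before mapping, they should test it against paraformaldehyde on about 30 cells each, and repeat the test. Untagged probes should give roughly 0.2% overlap between probe and ligation signal, or less, and 6 mM acrylamide for 4 hours should remove nearly all puncta. They should adopt the preparation with the most specific ligation signal that also preserves probe volume and filament structure.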